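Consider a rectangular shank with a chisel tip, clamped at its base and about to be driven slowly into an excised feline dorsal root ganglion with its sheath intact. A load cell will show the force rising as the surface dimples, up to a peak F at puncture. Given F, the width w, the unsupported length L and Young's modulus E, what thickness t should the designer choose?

The usual approach treats the tip as pinned, but thin shanks with a three- to fivefold margin on that basis still often buckle or break on this sheath.

A puncture peak appears only when the tissue yields before the shank does. The shank's limit is

P = π²EI/(KL)², with I = wt³/12.

Pinning gives K = 0.7 and presumes that the tip cannot move sideways. Slip or tissue movement might remove that restraint, although this is unproven. For design, take the worst case of a free tip, K = 2.

Since (2/0.7)² is about eight, the same load requires about eight times the bending stiffness. Since I grows as t³, that means twice the thickness.

Now add a margin by requiring P ≥ 3F:

π²Ewt³/(48L²) ≥ 3F, so t ≥ [144FL²/(π²Ew)]^(1/3).

Obtain F from a shank too stiff to buckle, remembering that thicker shanks need more force. Supposing F = 20 mN, L = 1.5 mm, w = 65 µm and E = 169 GPa for silicon, specify about 40 µm.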